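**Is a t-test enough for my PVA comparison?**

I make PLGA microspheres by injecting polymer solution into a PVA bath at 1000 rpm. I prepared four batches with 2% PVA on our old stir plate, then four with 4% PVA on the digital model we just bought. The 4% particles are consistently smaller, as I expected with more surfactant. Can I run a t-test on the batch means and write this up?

**Best answer:** A t-test cannot tell whether the PVA or the new plate made them smaller. Different models can deliver different agitation at identical settings, and limited evidence shows that diameter can shift by roughly a third. Consistent batches simply repeat that bias, and arguing that the speeds couldn't be so far apart doesn't exclude it.

Make at least three fresh 2% batches on the digital plate with the same beaker, bar and needle, then test those against your 4% batches. Meanwhile, state that both surfactant and stirrer changed, however well the trend fits theory.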